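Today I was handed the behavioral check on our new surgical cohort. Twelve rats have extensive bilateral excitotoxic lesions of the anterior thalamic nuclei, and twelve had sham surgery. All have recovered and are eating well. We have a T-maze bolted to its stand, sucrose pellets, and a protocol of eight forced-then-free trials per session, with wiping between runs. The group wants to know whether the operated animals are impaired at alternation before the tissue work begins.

Could this maze miss a deficit? That worries me with partial silencing, where a rat may get by on the sight and texture of the arms. There I would pretrain a condition with the maze rotated unpredictably between runs and the start fixed in the room. These animals, however, have extensive permanent lesions, which usually impair alternation even with every cue available. Rotation is unnecessary for detecting that. I will use the bolted maze as it stands, keep delay and handling equal, and compare percent correct between lesion and sham rats.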